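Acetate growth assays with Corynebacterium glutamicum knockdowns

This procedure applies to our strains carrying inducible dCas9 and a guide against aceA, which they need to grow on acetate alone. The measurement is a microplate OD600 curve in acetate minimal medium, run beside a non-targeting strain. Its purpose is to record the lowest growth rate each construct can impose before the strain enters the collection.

1. Wash uninduced exponential cells and dispense 180 µL per well at OD600 0.1. Leave out inducer, because repression during lag may favor weakly silenced cells.
2. Read every 15 minutes. Once ln(OD) rises linearly, add 20 µL of tenfold inducer, or water for uninduced controls. This step matters most, since the minimum rate can be little more than half that reached by inducing at inoculation.
3. Confirm that the blank-corrected OD at induction is under one eighth of the usual plateau. Existing enzyme takes about three doublings to dilute, and longer if very stable.
4. Record for at least 24 hours and fit ln(blank-corrected OD) against time in short sliding windows, because one overall fit conceals a delayed slowdown.
5. Compare the minimum with the pre-induction rate and the induced non-targeting strain at matching density, to exclude acetate exhaustion.
6. Add glucose to spare wells. Recovery argues against general toxicity.
7. Always include wells induced at inoculation. The benefit of waiting rests on one target in another organism and needs confirming here.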